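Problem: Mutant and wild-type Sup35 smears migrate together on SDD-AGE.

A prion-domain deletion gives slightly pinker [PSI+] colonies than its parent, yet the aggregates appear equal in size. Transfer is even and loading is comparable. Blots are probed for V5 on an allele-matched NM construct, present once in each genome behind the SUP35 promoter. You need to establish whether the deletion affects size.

The usual first response is to run longer gels and more replicates. Neither helps if the NM fragment has removed the difference inside the cell, which even a matched, single-copy, native-promoter construct can do. Instead, blot strains lacking the construct with a Sup35 antibody, keeping protein levels equal. Where a tag is essential, switch to full-length Sup35 of the corresponding genotype, and verify on the same gel that it retains the untagged difference in direction and approximate size. Fragments do not mask every mutant, so if the untagged smears also coincide, report no detectable shift.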